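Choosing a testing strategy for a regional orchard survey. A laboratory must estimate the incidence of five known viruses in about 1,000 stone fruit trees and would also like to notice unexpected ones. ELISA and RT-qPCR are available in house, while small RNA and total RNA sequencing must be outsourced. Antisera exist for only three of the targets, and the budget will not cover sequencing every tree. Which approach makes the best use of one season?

I would test pools by RT-qPCR for all five viruses and outsource a small set of larger pools for sequencing. That gives you incidence and discovery from the same extracts.

Choose trees at random within orchards, and sample in spring before heat lowers titres. Take four to eight leaves from around each canopy, because infection is often patchy, and freeze spare tissue from every tree at minus 80°C.

Test about 100 trees individually first, to gauge prevalence and check that a weak positive survives pooling. Then run pools of five, roughly 200 extractions, with a plant internal control. Estimate incidence with a pooled prevalence model, allowing for clustering by orchard, and split positive pools only if you need to identify trees. Pooling loses its advantage above roughly 20 to 30% prevalence, so for common viruses with antisera, individual ELISA is the better buy.

For discovery, combine the RNA into 20 to 40 pools and order rRNA-depleted total RNA sequencing at about 30 to 50 million read pairs each. Submit unexplained symptomatic trees separately. Total RNA usually gives longer contigs, while small RNA is a good alternative if viroids and DNA viruses are a priority. Infected plants can yield very few viral small RNAs, though, so to estimate a new virus's incidence, include sequencing-negative pools in your RT-PCR testing. If money is tight, sequence the symptomatic trees and fewer pools.

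Book the provider now, leaving time to confirm new finds by RT-PCR before leaf fall.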